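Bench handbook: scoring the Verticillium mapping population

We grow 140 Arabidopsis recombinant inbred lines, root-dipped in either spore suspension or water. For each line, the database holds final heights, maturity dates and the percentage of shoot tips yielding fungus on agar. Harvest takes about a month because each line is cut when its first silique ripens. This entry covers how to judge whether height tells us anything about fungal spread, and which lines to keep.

1. Take development time, D, from water controls, because infection hastens slow lines disproportionately.
2. Divide mean inoculated height by mean control height to get H, which compensates for inherited dwarfing.
3. Score colonisation, C, at first ripe silique, because shoot invasion starts around flowering.
4. Before predicting anything, calculate r(H,D) × r(C,D). This step matters most, since traits with separate QTL can still correlate through development. Slow lines can be both more stunted and less colonised. Two moderate negative correlations then predict about +0.3, so the healthiest-looking lines tend to carry more fungus.
5. To see what development leaves unexplained, subtract that product from r(H,C) and divide by √[(1 − r(H,D)²)(1 − r(C,D)²)]. Bootstrap lines for an interval. A value near zero fits a developmental explanation without proving causation.
6. Repeat in another season with shared reference lines, analysing runs separately, because stunting ranks can reverse.
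7. Select on H and C separately, since height alone may favour fungal spread.

Evidence for this direction is narrow, so check both signs in step 4 yourself.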